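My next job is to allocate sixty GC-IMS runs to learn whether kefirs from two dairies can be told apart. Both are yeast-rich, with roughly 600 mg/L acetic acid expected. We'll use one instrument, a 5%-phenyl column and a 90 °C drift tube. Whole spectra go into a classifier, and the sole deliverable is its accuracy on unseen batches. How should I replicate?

Some early signals may have more than one source, and a shared signal is easily credited to the wrong compound. Here ethyl acetate and diacetyl could mimic three acetic acid peaks, with the acid invisible even at 700 mg/L. That happens on some setups and not others, so naming those peaks would mean checking all three standards and a low-yeast product with as much acid.

But I won't be naming any. The classifier receives the same intensities whatever I call them, so its accuracy stands even if the overlap is present. I need no change of column or temperature.

I'll take fifteen independent batches per dairy, run duplicates in random order, and keep each pair together when holding out batches for testing.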